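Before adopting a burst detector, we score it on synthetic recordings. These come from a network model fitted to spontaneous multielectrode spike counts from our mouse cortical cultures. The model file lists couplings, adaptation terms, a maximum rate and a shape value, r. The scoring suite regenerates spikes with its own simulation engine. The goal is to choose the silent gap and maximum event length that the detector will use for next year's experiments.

1. Check which distribution the engine samples. Our model uses negative-binomial counts, with variance λ + λ²/r at mean λ, so its extra noise is concentrated within bursts. Near the maximum rate, high counts barely increase excitation, whereas consecutive zeros can extinguish it. A Poisson engine given the same file should therefore burst often and for too long, which would distort both detector settings.
2. If the engine is Poisson, supply gλ as its mean, taking a new g from Gamma(shape r, scale 1/r) for each electrode in each bin. This is the essential step, because it reinstates exactly the noise that appears to terminate bursts.
3. Do not refit with a Poisson likelihood to suit the engine. The couplings would change, probably leaving very few bursts to score.
4. Before scoring, let the model run unaided and check event lengths, sizes, spacing and electrode order against real data. Predicting one bin ahead can hide a failure to burst.
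5. If the multiplier cannot be added, simulate both distributions elsewhere and record the differences. No established correction factor exists, as the evidence is only qualitative.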